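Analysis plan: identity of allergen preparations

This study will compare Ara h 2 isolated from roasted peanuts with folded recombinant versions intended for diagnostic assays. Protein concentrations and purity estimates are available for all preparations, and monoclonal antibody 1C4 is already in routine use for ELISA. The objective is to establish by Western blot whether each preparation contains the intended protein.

Identity will be judged from reduced samples. Without reduction, 1C4 can leave the natural protein undetected while recognizing the recombinants. Neither a recombinant signal nor ELISA performance will therefore be accepted as validation of non-reducing conditions.

Each preparation will be mixed 3:1 with 4× buffer (200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and trace bromophenol blue). A matched aliquot will receive buffer lacking DTT. After 10 minutes at 95 °C, 2 µg will be loaded per lane, with the treatments spaced apart. One gel will be Coomassie-stained. Its duplicate will be transferred to nitrocellulose, probed with 1C4 (1:1,000) and alkaline phosphatase anti-mouse antibody (1:5,000), and developed with BCIP/NBT.

Reactivity near 16–18 kDa in the reduced lane, or slightly higher for tagged proteins, will count as supporting identity even if the matched lane is blank. If stained protein fails to react, pooled allergic sera will be used where available to help distinguish failed recognition from absence.

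Band intensities will not be converted into relative amounts. Any dependence on reduction will be reported without attributing it to roasting, since its cause is unknown.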